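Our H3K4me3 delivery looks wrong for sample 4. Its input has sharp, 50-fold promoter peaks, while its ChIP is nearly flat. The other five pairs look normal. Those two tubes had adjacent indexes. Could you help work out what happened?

Sample 4's ChIP and input have almost certainly been swapped. An input shouldn't have 50-fold promoter peaks, and a failed IP would leave both tracks flat. Adjacent indexes make a pipetting or sample sheet error easy, whereas index hopping or modest contamination wouldn't produce a complete reversal.

Start by comparing the indexes in the FASTQ headers with your bench record and the submitted sheet, then check your pipeline's file assignments. If there's a mismatch, correct it and rerun. If everything agrees, the tubes or index primers were probably exchanged at the bench. Library yields and fragment sizes may help: compare each library's original trace with its sequenced insert sizes, if you have paired reads.

Next, correlate all twelve files in genomic bins and calculate the fraction of reads in promoter peaks. The supposed input should sit with the five ChIPs, and the supposed ChIP with the inputs. Confirm that both belong to sample 4 using sex, genotype or SNPs, if your samples differ.

If that all fits, relabel them, keep the original files, and document the correction. You don't need to resequence. If either looks intermediate, suspect mixing and test leftover pre-library DNA by qPCR at an active promoter and a gene desert, then remake the pair from verified material.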